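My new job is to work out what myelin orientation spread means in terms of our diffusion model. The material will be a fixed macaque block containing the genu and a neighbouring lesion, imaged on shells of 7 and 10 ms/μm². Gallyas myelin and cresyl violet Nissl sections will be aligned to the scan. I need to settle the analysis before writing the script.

I should put density and dispersion from both stains into one regression, fitting it to the spherical mean and anisotropy of each shell. Matched against model predictions, the adjusted myelin dispersion slopes identify fibre dispersion in this kind of tissue. Unadjusted, they absorb correlated tissue changes and strongly favour a swap from intra-axonal to extra-axonal signal, a lookalike distinguished mostly by a slight mean shift.

Even a poor candidate can score near 100%, so my script will plot the winner against the measured slopes. I'll name a parameter only where the two agree.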